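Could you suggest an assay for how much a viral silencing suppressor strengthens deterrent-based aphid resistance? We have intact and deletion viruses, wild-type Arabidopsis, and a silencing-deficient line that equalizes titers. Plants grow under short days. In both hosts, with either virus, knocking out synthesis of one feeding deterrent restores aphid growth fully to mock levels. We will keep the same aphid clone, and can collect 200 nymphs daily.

Weighing is the obvious choice, although it reports only an end result, in an altered host. That misleads when a second process can take over and deliver the same number. With aphids, a silencing mutation can replace deterrence with apparent toxicity, leaving growth equally poor and the suppressor's effect hidden.

For that to happen, though, something else must be able to stunt the insects. Your knockouts exclude this. An independent toxic effect would keep growth low once the deterrent was gone, and yours returns to normal in every combination.

So use the balance. Verify titers, and weigh at least 24 day-old nymphs per treatment before and after five days of feeding. Calculate (ln final weight − ln initial weight)/days, and compare the two viruses' reductions from mock in the line where their titers match.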